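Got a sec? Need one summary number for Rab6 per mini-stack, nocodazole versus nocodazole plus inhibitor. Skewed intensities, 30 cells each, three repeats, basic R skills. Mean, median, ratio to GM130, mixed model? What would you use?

I'd use each cell's summed Rab6 divided by its total mini-stacks, reported as a fold change with inhibitor. Spots can be paired stacks, which distorts per-spot means and medians. Measure background-subtracted integrated intensity in GM130-defined spots, enlarged slightly to include the trans side where Rab6 sits.

Count stacks with `sum(pmax(1, round(L/l)))`, where L is spot length before enlarging and l is your single-stack length, roughly 0.6 μm. Pairing may not hold in your cells, so first check both conditions for double-length, doubly bright GM130 spots.

Log the cell values and average them within each condition and repeat, giving three pairs. Run `t.test(inhibitor, control, paired = TRUE)` on those, then apply `exp()` to the estimate and confidence interval, assuming natural logs. Plot the cells with the repeat averages on top.

A mixed model adds little with this balanced design, because your n is still three. Use the GM130 ratio as a secondary check on stack size, and only if the inhibitor leaves total GM130 unchanged.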